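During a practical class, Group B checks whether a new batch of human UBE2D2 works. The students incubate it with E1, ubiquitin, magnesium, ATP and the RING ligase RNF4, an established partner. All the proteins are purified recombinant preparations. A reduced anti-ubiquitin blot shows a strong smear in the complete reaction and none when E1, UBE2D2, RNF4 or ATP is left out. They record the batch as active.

**1. When can this pattern mislead?**

It can mislead with a truncated HECT ligase, which has its own catalytic cysteine and may make chains when an unchargeable E2 is merely present. Inferring transfer then requires a dead E2 control and a thioester assay.

**2. Which detail matters here?**

RNF4 is a RING ligase. It forms no ubiquitin thioester and relies on the chemistry of its E2, here a well-established partner.

**3. Does the students' conclusion stand?**

Yes. The smear and clean omission lanes suffice for this batch check, and they can use the enzyme.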